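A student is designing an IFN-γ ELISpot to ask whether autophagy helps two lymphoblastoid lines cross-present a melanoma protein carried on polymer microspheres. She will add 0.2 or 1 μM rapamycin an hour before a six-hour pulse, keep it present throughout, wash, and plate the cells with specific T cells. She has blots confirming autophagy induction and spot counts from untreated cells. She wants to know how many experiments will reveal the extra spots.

**1. What change should she prepare for, and what belongs on the plate?**

She should prepare for fewer spots. Even after washing, rapamycin-treated B-cell lines can elicit less IFN-γ, including with minimal peptide that needs no processing. Normal viability, uptake and surface MHC-I do not rule this out, so microspheres alone cannot answer her question. Each line needs microsphere and peptide wells at both doses and with vehicle. She should titrate the antigens to similar counts below the plateau, since excess peptide can conceal suppression. The evidence for a decrease is narrow and may not apply to primary dendritic cells, so a pilot should check the direction in her own cells.

**2. How should she analyse the counts and choose the number of experiments?**

Within each experiment, she calculates R = spots with drug / spots with vehicle for each antigen, followed by D = ln(R for microspheres) − ln(R for peptide). She tests D itself against zero, assuming general suppression scales both arms equally. Two lowered ratios with D near zero point to general suppression.

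For 80% power at two-sided α = 0.05, she needs about 8(s/d)² + 2 independent experiments. Here d is the log effect sought and s is its standard deviation across pilot experiments. If s equals d, that means ten. She uses ln(R) to power for the net decrease and D for a processing claim.

**3. What else must she do before crediting processing?**

She should check carryover by transferring supernatant from washed, treated cells onto T cells stimulated by untreated, peptide-loaded cells. She also needs a second perturbation, measuring labelled-microsphere uptake and surface MHC-I each time. Starvation can raise uptake and so mimic better processing. Chloroquine, cathepsin S inhibition and 3-methyladenine can depress peptide responses, and a null result after partial ATG5 knockdown says little. Only a difference from peptide that uptake cannot explain supports a processing effect.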